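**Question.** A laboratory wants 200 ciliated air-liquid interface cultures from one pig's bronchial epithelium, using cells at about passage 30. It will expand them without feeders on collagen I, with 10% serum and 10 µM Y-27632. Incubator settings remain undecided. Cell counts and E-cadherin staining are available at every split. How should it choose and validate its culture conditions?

**Model answer.** The convenient measurements describe the starting material, whereas success depends on what that material later does. Optimizing such measurements can favour conditions that preserve appearance but leave a later requirement unmet. In permeabilized mouse retrovirus particles, for instance, some additives keep the core intact without restoring full DNA synthesis, for reasons unknown.

Counts and E-cadherin resemble core integrity: they would approve conditions under which the 200 inserts could be lost. Which setting matters cannot be deduced, but for these cells it is known to be oxygen during expansion. Cultures at 21% and 2% look alike, yet by about passage 30 the former almost always disintegrate on differentiation, at either oxygen level. The mechanism is unexplained.

The laboratory should expand from isolation at 2% O₂, 5% CO₂ and 37 °C. It should seed 200,000 cells/cm², airlift after two to four days, and differentiate in ambient oxygen without withdrawing Y-27632. Validation requires pilot inserts at the intended passage, followed for at least three weeks for attachment, resistance, cilia and mucins.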